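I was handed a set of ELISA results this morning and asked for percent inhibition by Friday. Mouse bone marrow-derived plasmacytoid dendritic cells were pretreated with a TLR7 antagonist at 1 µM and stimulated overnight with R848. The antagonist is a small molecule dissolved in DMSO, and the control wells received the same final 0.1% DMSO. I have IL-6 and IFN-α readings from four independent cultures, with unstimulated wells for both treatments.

I will calculate inhibition directly against the DMSO wells, as 1 − (antagonist response / vehicle response), after subtracting the unstimulated vehicle baseline from both responses.

I did pause over the reference. With an oligonucleotide antagonist such as IRS661, the customary 15-mer control can itself induce IL-6 and IFN-α in these cells. It can also raise agonist-driven IL-6 while barely changing agonist-driven IFN-α, which flatters the antagonist. In that experiment I would want an equimolar scramble, checked on both cytokines with and without agonist.

My antagonist, however, is a small molecule, and my control wells contain only its solvent. There is no control oligo to stimulate the cells and no phosphorothioate backbone to match. Both arms contain the same amount of DMSO, so the ordinary comparison is the right one.

I will work out each cytokine separately within each culture, then report the mean and confidence interval across the four cultures. I will plot the unstimulated values alongside them as usual. Nothing needs ordering or repeating before Friday.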